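In cultured endothelial cells pretreated with endocytosis inhibitors, the surface signal of DNA nanostructures can fall along with the internal signal, even with cholesterol or click-chemistry anchors. Anyone who assumes that attachment is unaffected, or that blocked particles must accumulate outside, risks overestimating how strongly entry was blocked.

This happens with DNA nanospheres on HUVECs when the inhibitor is washed out before anchors and particles are added. Polyinosinic acid, Pitstop-2, Dynasore and methyl-β-cyclodextrin all lower both signals. The cause of the surface decrease is unknown. Cells may bind fewer particles, or treatment and washing may leave fewer or smaller cells in each image. With another cell type, or particles bound before inhibition, surface signal could stay level or rise.

In general, uptake depends on how much binds, so a lower internal signal alone cannot demonstrate blocked entry. By default, measure surface signal and cell number alongside uptake, which costs an extra stain and a few wells. The following is a workable recipe for biotinylated particles.

1. Treat cells in basal medium for 30 minutes at 37 °C with 400 µg/mL polyinosinic acid, 10 µM Pitstop-2, 120 µM Dynasore or 300 nM methyl-β-cyclodextrin (far below its usual millimolar range), alongside vehicle controls. Surface signal can fall at these doses.

2. Wash, add any anchors, wash again, and incubate with particles for 30 minutes at 37 °C. Keep the buffer constant across conditions, because it affects binding and uptake.

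3. Wash, fix with 4% paraformaldehyde, wash again, and stain surface particles with streptavidin-AF488 for 30 minutes. Wash four times with PBS, permeabilise with 0.5% Triton-X for 15 minutes, then stain internal particles with streptavidin-AF647 for 30 minutes. Prepare both stains in PBS with 1% BSA.

4. Check for lost binding by counting nuclei and expressing each signal per cell and per cell area. Compare each dye with its own vehicle control, since intensities from different dyes are not comparable. If cells are lost or shrunken, lower the dose or handle them more gently, and repeat.

If you only need to know how much cargo gets inside, internal signal per cell is enough. If surface signal is unchanged or higher on healthy cells, interpret reduced uptake as usual, with no correction for lost binding.

If surface signal falls on healthy cells, the first thing to try is titrating particles or anchors on vehicle-treated cells to reach the same surface level. If inhibited cells still take up less at matched binding, attribute only that remaining shortfall to impaired entry, and otherwise leave the pathway unassigned.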